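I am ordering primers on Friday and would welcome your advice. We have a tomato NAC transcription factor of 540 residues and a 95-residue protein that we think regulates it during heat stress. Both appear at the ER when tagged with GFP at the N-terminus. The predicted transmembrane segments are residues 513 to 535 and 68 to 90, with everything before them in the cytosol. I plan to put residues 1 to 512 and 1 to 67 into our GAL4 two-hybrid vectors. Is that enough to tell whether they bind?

Order one more reverse primer for each gene, covering its natural stop codon. Both proteins are tail-anchored, and your design drops a region that may make the contact or orient the partners. You could get empty plates from a real pair. Keeping the anchor does not rule out a nuclear readout, since such fusions can give selective GAL4 signals.

First, clone residues 1 to 540 and 1 to 95 behind the DNA-binding domain and behind the activation domain. Your predictions indicate no signal peptide to remove. These four N-terminal fusions carry the main question.

Second, build your shorter versions in both vectors too. They will reveal anchor dependence and serve as a fallback.

Third, set up eight combinations: both complete, only the NAC shortened, only the small protein shortened, and both shortened, each with bait and prey swapped. Spot them on medium lacking histidine and on the more demanding medium lacking adenine. Blot for every fusion.

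Fourth, pair each construct with an empty vector, since a NAC bait may activate reporters alone. Also use an unrelated tail-anchored ER protein and preferably a close relative of the small protein. A soluble control says nothing about helices clinging together.

Then read the pattern. Should the shortened pair grow, the cytosolic parts are enough. Should only the complete pair grow, with quiet controls and detectable short proteins, the anchor region is needed, though perhaps for location rather than contact. Distrust a positive if the unrelated anchored protein also scores. Blank plates throughout would call for split-ubiquitin or a test in tomato cells.

Finally, check any positive in leaves by co-localization and co-immunoprecipitation in both directions, comparing N-terminally tagged proteins with and without anchors. For later mapping, cut from the N-terminus and rerun the controls.

There is too little evidence to quote odds of success, which is why I would build both sets now.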